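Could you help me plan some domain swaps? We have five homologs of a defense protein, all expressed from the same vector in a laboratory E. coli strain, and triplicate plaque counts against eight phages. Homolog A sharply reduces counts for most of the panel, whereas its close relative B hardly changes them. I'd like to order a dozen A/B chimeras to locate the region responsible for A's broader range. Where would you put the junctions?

Hold the order until you know that A and B really differ in range. B might sharply reduce the progeny from each infection yet allow enough spread for plaques to appear. It would then look inactive in every replicate, and your chimeras would map the ability to suppress visible plaques, which you could mistake for phage recognition.

First, prepare to measure liquid replication for all five homologs against all eight phages, since the best parents may change. Induce them and an empty-vector strain alike, rule out growth defects, and equalize densities in exponential phase.

Second, run a time course for each phage on the vector strain, starting with one phage per hundred to thousand cells. Choose a point, often near three hours of shaking, with at least hundredfold amplification and no plateau yet. Waiting longer can erase real differences.

Third, infect every strain under those conditions, and dose cell-free medium identically to measure input. Filter the samples and count phage on a single permissive host with no defense gene.

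Fourth, divide each final titer by the input to get R, and express protection as log10(vector R / homolog R). Use at least three biological replicates and keep their uncertainty. An R of roughly one or less shows no net multiplication, while a larger R reliably under the vector's shows partial protection. Redo any test whose control scarcely amplified.

Fifth, compare homologs phage by phage, with the plate data beside them. Leftover inoculum can make two strong homologs tie. Liquid has been shown to work better for only one abortive-infection family, so see which assay resolves yours. A's large plating reductions stand either way.

Finally, choose the parents. If B is negative in both assays for phages that A blocks, proceed, placing junctions in conserved stretches between predicted domains. If B inhibits those phages in liquid, the swaps would address strength of defense, and another pair may suit a study of range. Score the chimeras with both assays.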